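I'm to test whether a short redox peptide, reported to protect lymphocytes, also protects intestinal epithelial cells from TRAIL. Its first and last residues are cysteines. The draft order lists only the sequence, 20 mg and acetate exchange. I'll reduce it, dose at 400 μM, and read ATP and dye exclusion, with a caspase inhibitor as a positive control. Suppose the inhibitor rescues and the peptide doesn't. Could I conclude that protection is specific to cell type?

I needn't fear a challenge too harsh for anything to rescue, since the inhibitor works in this scenario. What bothers me is comparing my result with someone else's when our materials are matched only by a short description. Details missing from a description get decided by whoever makes the material, and a difference between reagents then passes for a difference in biology.

My order will produce free ends. The published sequence may well be shorthand for a capped peptide. In lymphocytes, a peptide with terminal cysteines can protect when N-acetylated and C-amidated but do severe damage when uncapped. That harm is poorly documented, and for epithelium I can only suspect it. If it carries over, though, viability will be pushed down, and I'd call these cells unresponsive without ever having given them the protective compound.

So no, not from this order. I'll look up the termini in the published methods, specify both caps, and check for Ac- and -NH2 on the certificate. I'll also buy a little of the free-ended form and titrate both without TRAIL, from about 10 to 600 μM, keeping medium, density and duration as planned. That should show whether the ends matter in these cells. Only the capped peptide, across doses leaving about 90% viability or more, goes into the protection test.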